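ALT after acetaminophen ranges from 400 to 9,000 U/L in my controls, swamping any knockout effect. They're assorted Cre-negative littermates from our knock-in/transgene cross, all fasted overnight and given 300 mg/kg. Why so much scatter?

My best bet is that your controls are several different genotypes. Cre-negative littermates from that cross may be wild type, heterozygous or homozygous for the knock-in, with different transgene doses. If the transgene rescues incompletely, homozygotes can look healthy yet behave as partial mutants under stress. Acetaminophen is variable anyway, so first plot your existing ALT values by full genotype, sex, litter and dosing day.

- If values track genotype, use Cre-negative heterozygotes with the knockouts' transgene dosage as controls. Analyze rescued homozygotes separately, and accept them as controls only if their signaling, injury and survival after acetaminophen match the heterozygotes'. Otherwise they can mask the knockout effect.
- If they track sex or litter, analyze the sexes separately and check the background. Females are considerably more resistant, and C57BL/6N is more susceptible than 6J. Use a narrow age range, such as 10 to 12 weeks.
- If they track day or cage, standardize the fast, which sets glutathione levels. Use a fixed 12 to 16 hours in clean cages with water, then dose and refeed at fixed times.
- If they track injection order or include isolated lows, suspect precipitation or missed intraperitoneal injections. Prepare 15 mg/ml fresh in warm saline, keep it dissolved near 37 °C, and give 20 ml/kg.

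Bleed everyone at the same interval, usually 6 or 24 hours, and dilute high samples into the assay's linear range. Compare ALT with centrilobular necrosis on H&E. Agreement means the scatter reflects real injury, while a mismatch points toward sampling or the assay.

If nothing sorts, run five or six stock males of one substrain through the protocol. Tight results implicate the colony, and wide scatter implicates the procedure. In a separate small group, liver glutathione should fall by roughly 80 to 90% within 30 to 60 minutes, confirming delivery and bioactivation.

Size the next experiment from the log ALT variance within your chosen control genotype, expecting perhaps 10 to 12 per group, and don't discard low responders without a documented dosing failure.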